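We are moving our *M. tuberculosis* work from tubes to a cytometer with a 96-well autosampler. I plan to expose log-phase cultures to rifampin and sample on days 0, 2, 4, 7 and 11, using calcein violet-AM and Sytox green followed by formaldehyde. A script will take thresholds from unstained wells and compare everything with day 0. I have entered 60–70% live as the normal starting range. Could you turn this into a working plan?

Raise that starting range to 90–95% calcein-only, with 0–5% Sytox-only. Healthy bacilli take up calcein readily and keep their staining pattern when fixed. Your present range would approve a plate with misplaced gates or an old inoculum. The higher range has support from only one laboratory and strain, so verify it on an untreated plate first.

1. **Lay out controls.** Include unstained, single-stained, dual-stained untreated and dual-stained heat-killed wells.
2. **Label the cells.** Reconstitute a calcein violet-AM vial in 25 µl DMSO just before use. Use 0.5 µl per 100 µl of dilute culture, bring Sytox to 0.2 µM, and hold at 37°C for an hour, protected from light.
3. **Fix them.** Spin in sealed carriers at about 2,900 × g for two minutes. Resuspend the pellets in buffered 4% formaldehyde for 30 minutes. Validate inactivation in this plate format before taking plates out of containment.
4. **Acquire the data.** Use the 405 nm laser and 450/50 filter for calcein, and the 488 nm laser and 530/40 filter for Sytox.
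5. **Replace the script's thresholds with polygons.** This is the essential change. Unstained wells should be over 95% double-negative and supply the calcein cutoff. The live polygon's Sytox limit must surround the complete live cluster in young, stained, untreated wells, or normal background will be scored as damage. Fit the dead polygon to the heat-killed wells and assign the remaining upper region to double-positives.
6. **Test the template.** Inspect single stains for spillover and check recovery of 0, 25, 50, 75 and 100% killed-cell mixtures.
7. **Compare with same-day controls.** By day 11, untreated cells may be only about 60% calcein-only because many become double-positive. Comparing with day 0 would credit that decline to rifampin.
8. **Plate for colonies too.** Rifampin may take a week or more to produce Sytox staining, and cells that cannot regrow can stay calcein-positive.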